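Dear Student,

Anyone trained on mouse retina would assume that a square piece is fine for recording. In chick retina, however, corners tend to launch a wave of depolarisation, probably through slight injury, which can silence light responses across the piece. Healthy tissue then looks unresponsive.

Likewise, people transfecting primary blood vessel cells expect more plasmid to give more protein. It helps only erratically, probably because the cells detect foreign DNA and suppress its expression. In both cases, the preparation seems to provoke a reaction that hides what the cells can do.

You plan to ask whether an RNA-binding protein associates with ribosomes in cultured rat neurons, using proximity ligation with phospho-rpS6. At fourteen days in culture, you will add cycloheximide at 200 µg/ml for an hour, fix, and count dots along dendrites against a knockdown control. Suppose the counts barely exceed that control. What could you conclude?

Notice that your neurons spend their last hour alive under a strong intervention. That is ample time for a cell to abandon the activity you hoped to record.

Your inhibitor corresponds to the cut or the plasmid, and your dots to the light response or the expressed protein. I would suspect a low count, which could lead you to dismiss a real association. You could conclude only that little is detectable after this treatment.

Stalled ribosomes need not keep their partners. In HeLa cells, your regimen can sharply reduce this signal, and emetine can reduce it too. Both induce eIF2α phosphorylation, which marks initiation arrest, so they probably change the state being captured.

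Please compare vehicle alone with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, which preserves the HeLa signal. Keep your original treatment as a disruption arm, and blot sister cultures for phosphorylated and total eIF2α. Use the mild treatment in neurons only if both dots and phosphorylation match vehicle.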